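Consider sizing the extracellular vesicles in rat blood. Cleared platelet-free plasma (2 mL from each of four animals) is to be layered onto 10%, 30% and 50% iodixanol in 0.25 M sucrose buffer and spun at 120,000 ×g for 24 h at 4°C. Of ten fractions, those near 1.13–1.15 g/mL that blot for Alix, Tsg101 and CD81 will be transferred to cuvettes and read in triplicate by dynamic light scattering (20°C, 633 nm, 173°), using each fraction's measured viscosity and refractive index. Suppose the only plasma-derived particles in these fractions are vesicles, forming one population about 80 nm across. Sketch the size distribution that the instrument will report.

Draw two peaks on a logarithmic diameter axis: one at roughly 1–3 nm and another near 80 nm, or slightly above it in the intensity-weighted plot. The small peak comes from the gradient medium and may be the larger in area. In a volume- or number-weighted plot, it will be almost the only thing visible.

It is tempting to expect just the vesicle peak, because scattering per particle rises so steeply with size. For iodixanol to compete, it would have to be enormously more abundant, and here it is. A density of 1.13–1.15 g/mL in sucrose buffer corresponds to roughly 20% iodixanol, or 200 mg/mL, and nothing removes it before the reading.

Scattering scales approximately with mass concentration times molecular mass. For iodixanol, at about 1,550 Da, that product is roughly 300,000 in these units. For an illustrative 1–10 μg/mL of vesicles, each with a dry mass of roughly 50 million Da, it is 50,000–500,000. The two signals are therefore plausibly of the same order, with their balance depending on vesicle yield. Sucrose adds a little more signal at around 1 nm.

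The dissolved molecules diffuse tens of times faster than the vesicles, so the correlation function contains a fast and a slow decay, which the software reports as separate sizes. Entering the measured viscosity and refractive index corrects the conversion to diameter, but does not subtract the fast component. Triplicates will simply reproduce it. The Z-average will be pulled below 80 nm and the polydispersity will be inflated.

Run matching fractions from a gradient loaded with buffer, which should show the small peak alone, or remove the medium by size-exclusion chromatography. Report the peak near 80 nm as the vesicle size, and assign the nanometre peak to the medium.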